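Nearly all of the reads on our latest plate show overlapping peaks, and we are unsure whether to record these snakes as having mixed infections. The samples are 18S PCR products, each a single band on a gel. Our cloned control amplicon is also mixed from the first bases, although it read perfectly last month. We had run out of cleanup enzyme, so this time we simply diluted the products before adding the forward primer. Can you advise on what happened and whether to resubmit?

The likeliest cause is leftover PCR primers, so don't record these as mixed infections. Your cloned control contains only one sequence, which makes its mixed trace a technical problem. Dilution leaves some reverse primer in the product, and this primes a second read from the opposite end, overlapping the forward read from the first bases. A single band on a gel won't reveal this.

Resubmit after cleanup, using the original products if you have enough. Spin columns or magnetic beads at about 1.8 volumes work well, as does PEG precipitation if you have neither. If the enzyme has arrived, use 2 µl of ExoSAP-IT per 5 µl of product, with 15 minutes at 37 °C and 15 at 80 °C. Then add just one primer, typically 3 to 5 pmol per reaction.

Before repeating the plate, send the control and three or four samples, each both cleaned and simply diluted. If only the cleaned versions read well, go ahead with the rest. If the cleaned control is still mixed, try a fresh sequencing primer aliquot, since yours may be contaminated or degraded, then reamplify the control from plasmid.

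Once the control reads cleanly, real mixed infections should appear as double peaks at particular positions, or mixed sequence starting at an indel. Confirm those in both directions, and clone any you need to resolve.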